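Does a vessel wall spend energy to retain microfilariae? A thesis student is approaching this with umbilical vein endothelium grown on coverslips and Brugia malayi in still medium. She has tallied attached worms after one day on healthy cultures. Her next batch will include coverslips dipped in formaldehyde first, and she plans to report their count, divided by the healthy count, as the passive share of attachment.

While most worms remain free, the count is approximately N × s × a. Here N is the inoculum, s is the surface's passive binding probability, and a is the boost from cell activity.

Inactivation sets a to one but may change s to s′. The treated/live ratio is therefore (s′/s)/a, which equals the passive share, 1/a, only if the surface is unchanged. Aldehydes can push this ratio to ten or more, an impossible share. Fixed coverslips thus test surface modification.

To keep s′ near s, she should use unfixed cells. She should apply the lowest inactivating dose of sodium azide for two hours at 37°C, wash five times, and match serum across arms. Because inhibition can reverse, she must verify inactivity and confluence after washing and at 24 hours, along with worm motility.

For n independent experiments, take d = ln(azide/live) and exponentiate mean(d) ± t × SD(d)/√n, with n − 1 degrees of freedom. A 90% interval inside a preset margin supports passive attachment. Experience with fixation is inconsistent across laboratories, so she should test both treatments herself.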